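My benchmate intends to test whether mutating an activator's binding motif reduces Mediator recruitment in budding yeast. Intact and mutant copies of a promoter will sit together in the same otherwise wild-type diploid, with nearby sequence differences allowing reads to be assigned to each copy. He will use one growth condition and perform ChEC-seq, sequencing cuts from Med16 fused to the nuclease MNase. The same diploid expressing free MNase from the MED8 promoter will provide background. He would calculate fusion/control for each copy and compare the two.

Comparisons between mutant and wild type can go wrong with this control when the mutation affects the whole cell. Budding yeast deleted for Med16 gives higher signal from MED8-promoter free MNase, so dividing by it can exaggerate a loss of binding. That deletion also changes the abundance of some fusion proteins. Both difficulties arise from comparing cells of different genotypes.

Here the two promoters share a nucleus. Med16 is present, carrying a tag, and both copies meet the same pool of fusion protein. In the control strain, both likewise meet one pool of free enzyme. There is no separate mutant culture whose background could drift away from that of the wild type. If the motif change makes one copy locally easier or harder to cut, that is the sort of difference the free enzyme is included to measure.

My review is therefore favorable. He should scale the libraries for depth, sum the assigned reads over equivalent windows on each copy, divide fusion by control, and compare the two copies across replicates as he intended.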